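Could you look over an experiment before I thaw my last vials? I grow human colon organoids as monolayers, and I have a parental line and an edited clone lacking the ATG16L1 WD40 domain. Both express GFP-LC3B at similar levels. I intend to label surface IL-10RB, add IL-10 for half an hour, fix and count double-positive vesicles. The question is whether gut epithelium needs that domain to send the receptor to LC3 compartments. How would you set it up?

Pretreat both lines with bafilomycin A1, starting at 75–100 nM for one to two hours, and keep it present during labelling and IL-10 stimulation. Otherwise both may look negative, probably because the receptor meets LC3 only fleetingly. The drug slows turnover and lets overlap accumulate. You may know that it blocks WD40-dependent lipidation driven by the V-ATPase, but IL-10RB overlap survives it. Compare the fraction of receptor vesicles carrying LC3 per cell. Evidence comes only from engineered cell lines, so first confirm on spare parental wells that overlap exceeds a shifted-channel background.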